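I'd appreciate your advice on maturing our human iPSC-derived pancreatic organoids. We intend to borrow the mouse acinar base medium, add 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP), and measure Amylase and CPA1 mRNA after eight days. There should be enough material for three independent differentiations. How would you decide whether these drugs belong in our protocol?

A quick test with the drugs present for all eight days could wrongly write them off. In organoids expanded from adult mouse acini, strong late Amylase and Cpa1 induction follows removal on day 4 and is lost with constant treatment. Whether iPSC-derived cells behave that way is unsettled, so build the question into your first run.

Divide each differentiation three ways: base only, both drugs for four days followed by base, and both drugs for eight days. Use your proposed doses, equalize vehicle, and feed all groups together. Leave nicotinamide and the other base supplements in throughout. Measure both enzyme transcripts on days 0 and 8, and look for agreement across differentiations. Don't rely on declining ductal or proliferation markers, which accompany both schedules in mouse cultures.

This will tell you which schedule is better, though not the reason. Should neither beat base, examine passage, expansion medium, genotype and drug activity. Should constant treatment beat base and at least equal the short course, skip withdrawal. Should the four-day course come out ahead, adopt it.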